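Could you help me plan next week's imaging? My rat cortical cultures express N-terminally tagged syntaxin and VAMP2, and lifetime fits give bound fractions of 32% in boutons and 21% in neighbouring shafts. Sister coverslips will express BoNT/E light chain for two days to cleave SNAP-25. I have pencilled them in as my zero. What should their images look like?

Expect dark shafts but persistent bouton hotspots, so drop that zero. Blocking fusion lets post-fusion cis complexes clear from both regions. Syntaxin and VAMP2 nevertheless stay associated in boutons, probably as binary complexes promoted by the active zone.

Predict the remainder from untreated bouton minus shaft: 32 − 21 = 11%. This pair tends to run several points higher, so plan for roughly 15% at matched, near-endogenous acceptor expression. Confirm cleavage by SNAP-25 immunostaining and loss of shaft signal. Use donor-only cultures for your baseline.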